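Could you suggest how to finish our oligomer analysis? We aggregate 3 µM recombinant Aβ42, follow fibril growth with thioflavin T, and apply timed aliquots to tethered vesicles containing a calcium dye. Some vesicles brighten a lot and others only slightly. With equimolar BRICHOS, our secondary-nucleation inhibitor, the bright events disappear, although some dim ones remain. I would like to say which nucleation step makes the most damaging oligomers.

Events vanish either because oligomers never form or because they are neutralised afterwards. Blocking fibril surfaces should spare primary production, so complete loss suggests neutralisation. Your bright population could be primary, and the dim survivors secondary.

Count them separately. Primary products should rise before fibril mass, become scarce with 2% seeds, and survive a chemically unrelated secondary-nucleation inhibitor. Secondary products should rise with fibrils, dominate seeded reactions, and decline with that inhibitor. Also add BRICHOS to preformed aggregates to test neutralisation. Until these tests agree, report activity abolished and origin unresolved.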